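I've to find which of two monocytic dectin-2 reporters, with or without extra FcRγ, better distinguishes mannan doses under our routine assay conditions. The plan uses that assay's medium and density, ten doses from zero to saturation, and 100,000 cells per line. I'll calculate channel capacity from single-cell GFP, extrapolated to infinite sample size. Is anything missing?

Sparse bins are the familiar worry with information estimates, but the extrapolation addresses that.

My zero wells may not be free of stimulus, though, and an existing supply makes any addition look less effective. Wheat that cannot store excess zinc sets no grain with or without a supplement, because compost alone provides too much. Here, extra FcRγ probably lets dectin-2 respond to the culture's glycans. If I wanted to interpret that baseline, I'd need prolonged mannose competition against galactose.

But I'm only asking which line performs better in these very conditions. Any self-recognition will be there in daily use too, so it belongs in the measurement. Capacity will also register whether a brighter, more sensitive line actually resolves fewer doses. I'll run the ten doses in routine medium as written and choose the line with the higher capacity.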